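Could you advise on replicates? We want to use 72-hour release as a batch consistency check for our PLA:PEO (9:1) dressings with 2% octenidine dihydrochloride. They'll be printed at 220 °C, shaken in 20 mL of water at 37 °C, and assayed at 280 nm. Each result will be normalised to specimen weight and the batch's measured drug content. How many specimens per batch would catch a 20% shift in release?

Uneven loading is the usual worry, but your normalisation takes care of differences in weight and batch content. What concerns me is that the test liquid suits the raw ingredient, while the specimens contain that ingredient after heating. When manufacture lowers solubility, quite different products can all run up against the same ceiling in the medium. Their results then agree closely, and no amount of replication recovers the hidden differences.

With your dressings, expect water to take up less than 1% of the drug. A batch that releases too quickly could look just like a good one, and a sample size based on that scatter would give you false confidence in passing it.

Printing at about 220 °C can leave octenidine dihydrochloride active but poorly soluble in water, perhaps because HCl is lost, so establish sink conditions for the heated drug before counting specimens. Heat some for five minutes at 220 °C, plus your filament extrusion step. Measure its solubility at 37 °C in 20 g Tween 20 mixed with 980 g water, and make the vessel volume at least 3 × drug load / that solubility. Then run a pilot in this medium, with perhaps six specimens from each of three batches. Sample at 1, 2, 4, 8, 24, 48 and 72 hours, since release may be nearly complete by the last. Choose a time on the rising part of the curve, and calculate your replicates from the variance there.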